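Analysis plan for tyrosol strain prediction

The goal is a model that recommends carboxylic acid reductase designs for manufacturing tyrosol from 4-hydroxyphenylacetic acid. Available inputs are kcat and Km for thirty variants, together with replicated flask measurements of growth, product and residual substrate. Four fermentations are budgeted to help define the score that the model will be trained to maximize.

A hasty score would reward speed and acid depletion, potentially steering designs toward aldehyde overload that flasks conceal. Excess aldehyde harms cells and can revert to acid, so residual substrate will carry no penalty.

Variants maintaining normal growth and approximately wild-type titer will be ordered by v = kcat × S/(Km + S) over plausible substrate levels. We will ferment the slowest, the best flask producer, one bridging the largest activity gap, and wild type. Because support for slow variants is limited, product, acid and biomass profiles will determine whether the score rewards lower activity.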